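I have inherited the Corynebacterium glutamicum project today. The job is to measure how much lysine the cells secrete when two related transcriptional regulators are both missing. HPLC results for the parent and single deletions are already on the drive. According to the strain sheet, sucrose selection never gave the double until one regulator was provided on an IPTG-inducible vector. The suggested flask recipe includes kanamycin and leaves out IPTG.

What would a titer from those flasks mean? It would combine the deletions with the antibiotic, the cost of the vector and whatever regulator leaks out. I would accept that if the cells died without the gene, but the sheet only tells me that the mutant was hard to recover. A small growth handicap could do that.

I will bank the strain and try to cure it, using three rich cultures without additives, diluted 1:1,000 daily. Each day I will plate and replica plate, saving the earliest colonies that fail on kanamycin. PCR must show both deletions, no vector and no internal fragment of the supplied gene.

I also need genomes for the parent, the vector carrier and the cured isolates. Any stray mutation gets two tests. Does expressing the intact gene hurt growth, and does disrupting it in the parent change lysine?

Then I can compare titers and growth among vector-free strains in unsupplemented flasks. There is too little precedent to promise success. If the vector stays put while a control sheds it, or the isolates are very sick or suppressed, I will deplete and measure residual regulator.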